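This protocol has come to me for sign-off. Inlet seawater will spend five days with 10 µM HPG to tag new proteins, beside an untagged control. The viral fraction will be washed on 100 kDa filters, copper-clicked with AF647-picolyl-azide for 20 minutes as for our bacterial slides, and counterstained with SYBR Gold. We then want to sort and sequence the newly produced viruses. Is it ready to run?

One step has been carried over from a big, bright target to a tiny one, on a different instrument. A method with signal to spare can be quite inefficient without anyone noticing. The inefficiency only shows when that margin goes.

Our slides have such a margin, whereas virions in a cytometer have almost none. Twenty minutes might leave the tagged ones buried in the control's distribution, and we'd decide that the inlet makes few viruses. My instinct says that longer reactions just add background, but with dilute dye under argon, particles can get brighter while background drops. The dilution probably limits nonspecific binding.

So I'll amend it before signing. The default becomes six hours at room temperature in the dark, with all solutions argon-bubbled and little air in the closed tube. Each 250 µL reaction gets just 0.1 µM dye, with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM fresh ascorbate. DNA treated this way can still be amplified and sequenced.

As this water is new to us, I'll split both concentrates between 30 minutes and six hours and read them at fixed settings. We keep the long reaction unless the short one clearly resolves the tagged population.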